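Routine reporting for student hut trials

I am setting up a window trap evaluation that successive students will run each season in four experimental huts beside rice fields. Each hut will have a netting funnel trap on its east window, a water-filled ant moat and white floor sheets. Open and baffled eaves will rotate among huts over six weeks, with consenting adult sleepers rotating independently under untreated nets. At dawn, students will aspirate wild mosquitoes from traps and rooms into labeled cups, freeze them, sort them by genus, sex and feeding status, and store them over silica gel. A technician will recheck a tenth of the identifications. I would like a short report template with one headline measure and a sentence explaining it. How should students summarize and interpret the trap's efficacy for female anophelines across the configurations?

The obvious summary is trapped females divided by all females collected, so I need to consider what determines who remains at dawn. The moat limits scavenging by ants, and although neglected water could breed mosquitoes, rotation should spread that small contribution across configurations. White sheets make dead mosquitoes visible. Freezing preserves genus and feeding status, and silica gel makes specimens brittle only after sorting. None of these seems likely to distort the comparison.

Untreated nets leave most females hungry, which may encourage departure, and the east window attracts them toward dawn light. Both features are constant, but the available exits are not. Open eaves let mosquitoes leave uncounted, while baffles retain them, may redirect them toward the window and may also reduce entry, though results on that differ between labs. The configuration therefore changes the denominator itself, which rotation cannot correct.

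Suppose, purely for illustration, that 100 females enter each hut. With open eaves, 30 are trapped, 10 remain and 60 escape, giving a trap share of 75 percent. With baffles, 45 are trapped, 45 remain and 10 escape, giving 50 percent. The trap appears worse with baffles despite catching more of the entrants. The real bias could be smaller, but these collections cannot reveal its size.

I am confident that calling this percentage efficacy risks misleading successive students, so I would keep the fieldwork and make the headline the mean number of female anophelines trapped per hut-night. My template would read: "In [season], window traps caught [mean] female anophelines per hut-night with open eaves and [mean] with baffled eaves, a ratio of [value and interval], over [number] hut-nights each; corresponding room catches averaged [mean] and [mean]." The fixed explanatory sentence would read: "This compares trap yield under each eave configuration, reflecting entry, retention and exit route together, and does not estimate the proportion of entering mosquitoes captured, because escapes through the eaves were not counted."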